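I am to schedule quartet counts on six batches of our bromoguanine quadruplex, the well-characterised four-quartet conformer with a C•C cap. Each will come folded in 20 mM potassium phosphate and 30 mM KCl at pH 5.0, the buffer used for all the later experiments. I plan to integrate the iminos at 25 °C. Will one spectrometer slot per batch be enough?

The booking depends on whether a single spectrum shows everything, and I have an ionisable group sitting against the protons I want to count. If a group like that shuttles between states on an intermediate timescale, it can wash out its neighbours' lines. This is probably how the cap hides a whole quartet near neutrality, leaving twelve iminos out of sixteen. Under those conditions I would need time for a titration.

But the loss in this conformer has a known range. Broadening sets in at about pH 6, and my samples will be a full unit below that, where the capped quartet is visible. A titration would only lead me back to the buffer I already have. Nor must I extrapolate to neutral pH, since nobody will use the material there.

I'll book six slots, take one spectrum per batch as supplied, and divide the conformer's total imino area by four times its one-proton area.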